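An attachment made to reveal a protein's activity can also alter it. Proteins linked through random lysines to dye-loaded liposomes, which are tiny membrane bubbles, may give no binding signal although the free protein binds well. Poor loading or a buried binding face is probably responsible.

Likewise, some rhodopsins, which pump ions under light, give no current in frog eggs when tagged directly at the C-terminus, possibly through obstruction or faulty delivery. In each case the labelled form misrepresents the original.

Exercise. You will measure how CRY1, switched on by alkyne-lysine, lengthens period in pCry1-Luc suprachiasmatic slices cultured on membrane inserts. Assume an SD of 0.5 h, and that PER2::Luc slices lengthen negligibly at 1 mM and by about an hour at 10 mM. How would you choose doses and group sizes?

Solution. The reference values involve a labelled protein, whose interactions may be atypical. PER2, a partner of CRY1, bears luciferase as the others bear a liposome or tag. Interference is unproven here, and this clock still runs, but its figures underestimate the response with native PER2 and would cost you an effective dose.

Expect clear lengthening at 1 mM in pCry1-Luc, and as much as double the reference effect at 10 mM. Test both against vehicle. For 80% power, each group needs about 19 × (SD/effect)² + 1 slices, or 15 for a discounted effect of 0.6 h. Add a quarter more at 10 mM, where rhythms can fade, and include 5 mM as a fallback.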